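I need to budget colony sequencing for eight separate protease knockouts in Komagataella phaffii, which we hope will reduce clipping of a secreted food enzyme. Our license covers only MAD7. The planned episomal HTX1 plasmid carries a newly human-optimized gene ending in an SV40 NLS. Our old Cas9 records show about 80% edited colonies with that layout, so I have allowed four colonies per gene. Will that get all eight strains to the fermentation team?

Switch the construct to the K. phaffii Set7 nuclear localization signal and an exact coding sequence validated with it, then budget from a pilot. Your Cas9 rate will not carry over. Human-codon MAD7 with SV40 usually edits so rarely that four colonies would miss most of your knockouts.

Put Set7's signal in frame at the C-terminus in place of SV40, and tell the supplier not to alter any codons. A fresh human optimization could leave you with only about a fifth of colonies edited even with Set7. If no validated human version is available, compare several or take the developer's E. coli-optimized gene.

Test 40–70 random GUT1 transformants on glycerol and confirm several by sequencing. This matters because the pairing has little support beyond one vector system.

For 95% confidence per gene, round up n = ln(0.05)/ln(1 − p), where p is the edited fraction. For about 95% across all eight, replace 0.05 with 0.006. That means six colonies each at p = 0.6, or 23 at p = 0.2. Fund several guides per protease and update p for each, since many targets edit poorly.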